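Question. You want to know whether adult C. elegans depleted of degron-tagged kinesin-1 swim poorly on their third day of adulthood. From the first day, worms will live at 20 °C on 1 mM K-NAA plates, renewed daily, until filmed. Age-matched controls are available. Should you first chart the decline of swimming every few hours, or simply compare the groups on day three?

Model answer. A single test of a behaviour far downstream of the target invites caution. Performance can outlast a protein, so a short treatment may end before the defect arrives. If the protein then stays low, the defect emerges during supposed recovery. Adult swimming does this after a 10-hour kinesin-1 pulse, because it takes about 14 hours to decline.

For that confusion to arise, exposure has to stop while the behaviour is still catching up. These worms stay on auxin until testing, about two days in all, so there is no recovery period to misread.

Take the simple comparison. Film treated and control worms in the same session on day three, count body bends per minute, and report the difference as the effect of sustained depletion.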